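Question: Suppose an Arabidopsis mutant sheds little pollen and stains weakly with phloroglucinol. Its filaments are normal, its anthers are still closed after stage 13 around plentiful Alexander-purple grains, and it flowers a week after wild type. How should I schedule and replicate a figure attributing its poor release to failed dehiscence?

Best answer: Selective methods can hide whatever forms they don't detect, as detergent gels hide fragile protein assemblies. Phloroglucinol can similarly miss lignin, probably when its composition changes, and pale anthers may fluoresce and open normally while their pollen aborts.

That trap depends on inferring closure from colour. Your anthers are visibly shut with full grains inside, which is exactly when failed dehiscence is the right reading.

Sow the mutant a week early so that both genotypes flower together. Use at least three plants of each, photograph matched stages, and plot the fraction of anthers open, treating each plant as one replicate. Then label the defect as you intended.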